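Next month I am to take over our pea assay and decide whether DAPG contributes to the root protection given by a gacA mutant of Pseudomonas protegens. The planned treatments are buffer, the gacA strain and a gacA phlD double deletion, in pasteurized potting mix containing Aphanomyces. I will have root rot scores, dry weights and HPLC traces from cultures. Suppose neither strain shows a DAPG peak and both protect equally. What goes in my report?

I would have to write "unresolved." PhlD only supplies phloroglucinol. On agar, a gacA mutant converts added phloroglucinol to DAPG with or without phlD, so blank traces don't show what it can make in pots.

What I need most is an in-frame phlA deletion in the same gacA background, potted alongside the other two. Although phlA leads the cluster, it acts later, and losing it weakens protection where losing phlD does not.

I'll also grow all three on potato dextrose agar with 50 µg/mL phloroglucinol, include solvent and phloroglucinol-only plates, and measure both DAPG and inhibition. Malonyl-CoA is no substitute, because it doesn't restore inhibition.

If only my phlA deletion protects less, and feeding rescues the phlD deletion but not that one, phloroglucinol from the surroundings is a possible explanation. Poor colonization or a second mutation could also weaken protection. I would therefore complement phlA, count bacteria on roots, and assay the pots for both compounds.

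I'll build the phlA strain before sowing.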